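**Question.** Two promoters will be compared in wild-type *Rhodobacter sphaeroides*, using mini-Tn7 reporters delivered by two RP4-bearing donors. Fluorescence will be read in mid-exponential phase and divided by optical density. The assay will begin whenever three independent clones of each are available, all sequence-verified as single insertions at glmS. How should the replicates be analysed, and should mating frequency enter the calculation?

**Model answer.** The comparison follows a delivery step, and such steps can perform badly in some hosts despite having every required component. Indeed, triparental Tn7 mating can give no colonies in this species. An added conjugal helper recovers integrants, for unknown reasons, and pre-expressing tnsABCD from a curable plasmid improves recovery substantially.

Poor recovery, though, alters how long clones take to obtain, and this analysis starts only with verified clones in hand. Each has one copy at the same site, however rare its origin. Mating frequency therefore needs no correction. Subtract the untagged parent's fluorescence per unit density, average the technical repeats within each clone, and compare the promoters with three biological replicates each, reporting the difference and its confidence interval.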